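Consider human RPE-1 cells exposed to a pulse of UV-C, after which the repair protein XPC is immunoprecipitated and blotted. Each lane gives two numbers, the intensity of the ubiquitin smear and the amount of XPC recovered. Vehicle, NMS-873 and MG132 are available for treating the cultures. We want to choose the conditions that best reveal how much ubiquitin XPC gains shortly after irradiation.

The conjugates on a blot are those that were made minus those that were removed. As a simple model, let them form at rate aF, where F is available ubiquitin, and disappear with rate constant k. Starting from zero,

C(t) = (aF/k)(1 − exp(−kt)).

Blocking removal entirely can raise C only to aFt, a modest gain at early times. Any fall in F, however, lowers C proportionally. Pretreatment with either inhibitor probably lowers F by stranding ubiquitin on other proteins, so the loss can exceed the gain. Chromatin binding counts unmodified molecules too, and cannot stand in for C.

It follows that we should begin without inhibitors and sample early, for instance at 5, 15 and 30 minutes, with denaturing lysis and nuclease. Calculate R = ubiquitin signal/recovered XPC, and report R/R(unirradiated vehicle). Any drug condition needs its own unirradiated control and must outperform vehicle to be adopted.

The fall in F is inferred, and not all laboratories see suppression. Test it by blotting free ubiquitin and DDB2 conjugates with and without pretreatment.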